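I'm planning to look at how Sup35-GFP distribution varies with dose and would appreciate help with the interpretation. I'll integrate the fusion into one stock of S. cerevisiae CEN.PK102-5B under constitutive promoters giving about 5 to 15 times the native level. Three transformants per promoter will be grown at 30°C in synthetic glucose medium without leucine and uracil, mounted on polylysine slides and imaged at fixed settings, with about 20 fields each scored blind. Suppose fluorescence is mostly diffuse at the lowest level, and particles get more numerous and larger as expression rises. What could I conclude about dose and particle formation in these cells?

A cell in this experiment makes Sup35-GFP continuously for many generations, while growth dilutes it and chaperones remodel any assemblies. Higher concentration favours both nucleation and growth of particles. The cell may also have inherited [PIN+], which helps seed Sup35 aggregation. To create a false dose trend, however, prion status would have to track promoter strength across independent transformants from one stock, which is unlikely. A shared prion could shift the dose at which particles appear, but the dependence on dose would remain real. Mostly diffuse fluorescence at fivefold expression also argues against established [PSI+].

The cell is next transferred to polylysine and waits under a coverslip. Energy depletion and cytosolic acidification can condense Sup35, so particles could conceivably form on the slide. That requires substantial starvation or stress, whereas twenty fields take only minutes, and a growing cell mounted in its glucose medium continues fermenting even as oxygen falls. With ordinary prompt mounting, it should still reflect its state in culture.

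During imaging, a brighter particle crosses the detection threshold more readily and looks wider at fixed settings. This could exaggerate the size trend, particularly if pixels saturate. However, expression spans only about threefold, and simple brightening would raise the diffuse background along with the particles. Provided the lowest level is clearly visible, brightness alone is unlikely to turn a mostly diffuse pattern into a plainly punctate one.

The supported conclusion is that raising Sup35-GFP from about 5 to 15 times the native level promotes particle formation in this strain under these conditions, with more numerous and apparently larger particles at higher doses. The images do not establish whether those particles are amyloid, heritable prions or reversible condensates, and the dose at which they appear may differ in another host.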